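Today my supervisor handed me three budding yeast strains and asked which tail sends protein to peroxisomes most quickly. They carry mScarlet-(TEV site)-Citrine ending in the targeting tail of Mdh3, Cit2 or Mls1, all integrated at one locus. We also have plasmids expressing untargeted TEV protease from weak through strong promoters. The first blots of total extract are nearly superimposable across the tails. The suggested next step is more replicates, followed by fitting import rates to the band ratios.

Replicates will only help if the bands mean what we think. The fit would set the cut fraction equal to k_cut/(k_cut + k_import), which assumes that nothing is cut after arrival. Yet Pex5 cargo goes in folded, and a protease holding on to it could go too. Although that has not been demonstrated directly, it is the probable reason blots can look alike when import before cleavage differs by an order of magnitude. Deleting PEX5 or controlling for cutting during lysis would not rule it out.

The useful information is the address of the mScarlet. An early cut separates it from the tail and leaves it in the cytosol, while a late cut leaves it enclosed. So I will book the confocal.

First, I will leave the reporter promoter alone and use the plasmids to cover about a hundredfold in protease, plus empty vector. Citrine must form dots in every strain, and mScarlet must do so with empty vector. Even a slow tail can produce dots eventually, so these are only controls.

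Next, I will select one protease level at which all three tails give measurable red in both dots and cytosol. Citrine will define the peroxisomes. After removing background, I will divide their mean red brightness by the cytosolic mean and call that B.

Then I will convert to the fraction imported before cutting, f = Bv/(Bv + 1 − v), using the literature value of 0.0085 for v, the part of cell volume that peroxisomes occupy. The largest f wins. These will be rough figures, since the dots approach the resolution limit and v shifts with culture conditions.

For a second opinion, I will attach each tail to VioE, whose substrate enters peroxisomes poorly, with VioA and VioB cytosolic. Across several expression levels, better tails should yield less prodeoxyviolacein relative to matched pex5Δ cells. Last, I will try the winner on our intended cargo, because upstream residues matter.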